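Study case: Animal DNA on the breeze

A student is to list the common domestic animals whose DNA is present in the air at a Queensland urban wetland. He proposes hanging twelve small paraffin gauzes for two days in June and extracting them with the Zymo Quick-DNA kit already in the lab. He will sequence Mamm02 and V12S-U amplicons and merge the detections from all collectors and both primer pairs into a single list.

**1. When would this collector and kit be a costly choice?**

They would be costly in a survey of wild vertebrates. Under these conditions, larger dry cotton gauze on steel rings, extracted with DNeasy Blood & Tissue, picks up about twice as many taxa overall, although it has little edge when extracted with Zymo. It remains open whether the coating or the size and mounting account for the difference.

**2. Does that cost apply to his project?**

It does not, because he only needs common domestic animals. At a site like this, paraffin with Zymo finds the same ones as cotton with Blood & Tissue once detections are merged across collectors and both primer pairs. His plan already includes that merging.

**3. What should he do next?**

He should hang the gauzes, process them alongside routine blanks, and amplify with each primer pair separately. He should then report the domestic animals from the merged results. He has no need to buy new materials and can proceed with paraffin and Zymo.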